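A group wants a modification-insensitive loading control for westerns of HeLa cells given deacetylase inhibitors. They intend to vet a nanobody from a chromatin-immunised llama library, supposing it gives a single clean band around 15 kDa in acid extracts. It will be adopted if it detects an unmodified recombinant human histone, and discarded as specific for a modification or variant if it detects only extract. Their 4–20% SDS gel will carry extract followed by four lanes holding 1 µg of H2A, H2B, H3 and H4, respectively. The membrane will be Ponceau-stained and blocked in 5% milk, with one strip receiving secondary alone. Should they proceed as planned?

A histone in the extract lane is stripped from DNA by acid, unfolded in SDS and carried down the gel alongside its former partners. On a 4–20% gradient, H2A and H2B finish almost on top of each other, with H3 close by. They reach the same patch of membrane, lose their SDS during transfer and washing, and then sit in mild buffer through blocking and probing. That gives neighbouring chains a chance to refold together. A recombinant histone makes the same journey but arrives with no partner.

The difference matters because the llama saw folded chromatin, and nanobodies often bind three-dimensional surfaces. One that recognises the H2A–H2B dimer could give a single clean band near 15 kDa in extract and nothing in any of the four recombinant lanes. The group would discard it as specific for a modification or variant, although a binder to the folded core, away from the acetylated tails, might be just what they want. Refolding on a membrane is not assured, but the planned lanes cannot distinguish this explanation from theirs.

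The more routine explanations are covered. One microgram is ample for a useful antibody, Ponceau will expose poor transfer of these small basic proteins, and the secondary-only strip will reveal a band caused by the detection reagent. Milk is unlikely to be hiding the epitope if the extract band appears under the same blocking. A positive recombinant lane does leave one gap, however. A nanobody that binds an unmodified tail could lose its grip when the inhibitors drive acetylation, making equal loads look unequal.

They should run the gel with two additions. The first is a lane containing all four recombinant histones mixed, at 1 µg each. Signal there counts as recognition of unmodified histone even if the single lanes are blank, and the nanobody should be discarded if only extract reacts. The second is inhibitor-treated extract beside the untreated one. If a nanobody that binds recombinant protein also gives unchanged, unsaturated signal relative to Ponceau after treatment, they should adopt it, and otherwise choose another.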